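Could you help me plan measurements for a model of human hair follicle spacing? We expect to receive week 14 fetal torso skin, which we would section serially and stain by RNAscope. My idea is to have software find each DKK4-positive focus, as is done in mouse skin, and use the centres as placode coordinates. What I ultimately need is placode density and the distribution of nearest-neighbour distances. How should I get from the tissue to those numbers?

Take your coordinates from EDAR. Placodes in uncultured week 14 human torso skin give essentially no DKK4 signal, although they express other WNT targets. Your software would report empty skin or measure distances between background specks.

1. Divide the specimen on arrival. Fix the mapping portion promptly as a precaution, and keep a few pieces alive for probe validation.
2. Stain the serial sections for EDAR. FGF20 or SHH can confirm doubtful foci. Avoid substituting KRT17, which is not enriched in human placodes, or SOX2, which misses the earliest dermal condensates.
3. Co-stain some uncultured sections for DKK4 and EDAR, and run a negative control probe to set the background. Expect EDAR foci without DKK4.
4. Culture the live pieces on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum. Give some 250 ng/mL WNT3A plus 500 ng/mL RSPO2 and the rest vehicle, then stain for DKK4. This induces strong signal in week 12 scalp, so start there and check that your torso pieces respond. An RT-PCR band cannot replace this control, since skin that stains blank still yields one.
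5. Align the uncultured sections, merge EDAR foci that continue between neighbouring sections, and record each centre. Divide the count by the epidermal surface area for density. Measure nearest-neighbour distances along that surface, omitting values for placodes closer to the tissue edge than to any neighbour.
6. Document the marker choice by showing uncultured skin, both explant conditions and E17 mouse back skin together, with species-matched probes.

Keep explants out of the model inputs, because even unstimulated cultured scalp can show weak DKK4 staining. If the stimulated pieces stain and native placodes stay blank, report DKK4 as below in situ detection in week 14 torso, and fit your model to the EDAR coordinates.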